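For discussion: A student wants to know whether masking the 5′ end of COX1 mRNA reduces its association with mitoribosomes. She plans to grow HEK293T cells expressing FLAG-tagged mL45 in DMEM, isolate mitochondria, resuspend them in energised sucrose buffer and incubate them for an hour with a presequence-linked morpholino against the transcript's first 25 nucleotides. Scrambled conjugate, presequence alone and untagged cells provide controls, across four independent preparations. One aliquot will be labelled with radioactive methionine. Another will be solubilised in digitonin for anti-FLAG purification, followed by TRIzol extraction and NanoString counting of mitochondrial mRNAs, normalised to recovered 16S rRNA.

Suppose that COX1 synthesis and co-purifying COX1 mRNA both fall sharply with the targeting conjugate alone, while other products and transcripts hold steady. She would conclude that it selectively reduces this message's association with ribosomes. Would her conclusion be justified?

Delivery is the first thing to question, since morpholinos do not ordinarily enter mitochondria. Here, however, the oligomer carries a presequence and is offered directly to energised organelles, which have the membrane potential needed for import. A response confined to COX1, and absent with scrambled conjugate or presequence alone, would be hard to explain without entry. Clogged import channels or depolarisation would depress translation broadly, whereas the other products hold steady.

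The purification could mislead if treatment changed ribosome recovery. Because mL45 and 16S rRNA both belong to the large subunit, the normalisation corrects for that, while untagged cells reveal background binding. General ribosome disruption would also release other messages. Nor is the morpholino likely to hide COX1 from NanoString. It covers only 25 nucleotides at the end of a message of roughly 1,500, probes normally sit internally, and a counting artefact could not reduce methionine incorporation.

The strongest alternative is that COX1 mRNA is destroyed, leaving less to purify. Total transcript is not measured, so this is not formally excluded. However, morpholinos act by obstruction and do not recruit RNase H, and COX1 mRNA normally persists for roughly hours. A sharp fall within one hour, including the time needed for import, would require greatly accelerated decay. Blocked loading is the more direct explanation, since this message has almost no leader and the oligomer covers its start codon. Ribosomes already translating could finish during the incubation without being replaced. Total RNA would matter more for a claim that the displaced message remains intact, or that a particular initiation step fails, and she makes neither.

Her conclusion would be justified as worded, and she should go ahead as planned. Two different measurements agree, and the controls tie the effect to the targeting sequence. Some contribution from decay remains a modest risk to the mechanistic explanation, but confidence is fairly high that the conjugate selectively leaves less COX1 message associated with mitoribosomes.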